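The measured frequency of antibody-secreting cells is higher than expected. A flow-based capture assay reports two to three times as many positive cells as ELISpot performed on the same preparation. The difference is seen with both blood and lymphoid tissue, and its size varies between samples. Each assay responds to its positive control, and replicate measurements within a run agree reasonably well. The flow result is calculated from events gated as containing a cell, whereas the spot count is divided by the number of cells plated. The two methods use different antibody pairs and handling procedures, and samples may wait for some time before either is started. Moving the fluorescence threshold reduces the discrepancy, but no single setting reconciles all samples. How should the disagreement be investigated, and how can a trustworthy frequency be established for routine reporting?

My first suspect is the mismatch in denominators and cell condition, although neither assay is automatically correct. Flow may select viable, successfully captured cells, while ELISpot divides by everything plated.

- Check denominators and delay first. Start both assays together from one viable count, then repeat after a deliberate hold. Express both per viable input cell, accounting for enrichment and losses, since secreting cells deteriorate quickly and may load preferentially.
- Look for false flow positives from shared secretion, surface immunoglobulin or multiple cells. Include no-capture-antibody controls and, for carriers, inspect empty ones in the same tube. If positivity falls with dilution or shorter incubation, reduce density and mixing during secretion, and wash thoroughly beforehand. If you load cells in bulk into carriers precoated to capture IgG, stray IgG can label non-secretors even on ice and will not wash off. Try intercepting it with about 25 µg/mL unconjugated anti-IgG, added to the cells before loading and rinsed out before warming. The benefit may vary, so check that carriers holding IgM-positive cells lose IgG signal while bright secretors keep it.
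- Test whether ELISpot misses cells. Plate twofold dilutions, aiming for roughly 30 to 150 spots per well, and try the same antibody pair in both formats to compare isotype coverage.

The most direct test is to sort known numbers of flow-bright, dim and negative cells into ELISpot wells, with a known secretor controlling for sorting losses. Spots from only bright cells suggest that dim events are background or below ELISpot sensitivity.

For routine reporting, choose the assay that gives linear recovery of spiked secretors. Fix the processing time, set thresholds from negative controls, include a frozen reference, and state the method and denominator. Avoid a conversion factor, because the gap varies.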